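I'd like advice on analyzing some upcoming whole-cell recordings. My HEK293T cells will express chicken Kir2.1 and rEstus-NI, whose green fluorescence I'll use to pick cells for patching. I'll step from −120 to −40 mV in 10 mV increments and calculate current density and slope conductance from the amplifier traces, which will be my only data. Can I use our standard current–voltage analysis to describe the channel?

Yes, you can. This pairing causes trouble when fluorescence is translated into voltage, because overexpressed Kir2.1 weakens the rEstus-NI response and pushes its midpoint positive. Your numbers will all come from the amplifier, with fluorescence serving only to find cells. In HEK293T cells, rEstus-NI leaves chicken Kir2.1 currents unchanged between −120 and −40 mV, which covers your whole protocol.

Apply your normal seal and series-resistance criteria, divide current by cell capacitance, and fit the slope over the linear region. Report those values with no correction for the sensor.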